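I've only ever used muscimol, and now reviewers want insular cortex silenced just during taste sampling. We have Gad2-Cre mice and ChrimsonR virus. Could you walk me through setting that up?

You can silence insula by exciting its inhibitory neurons with red light during sampling. Allow about two months.

1. Confirm that your virus is Cre-dependent. Inject about 300 nL per side at 50 to 100 nL/min, at a titer of a few times 10^12 vg/mL. Use your muscimol coordinates, or start near AP +1.0, ML ±3.6 and 2.2 mm below the pia.
2. Implant 200 µm fibers about 300 µm above each injection. Prepare fluorophore-only controls, and wait three to four weeks.
3. Start with 635 nm light at 10 Hz, using 2 ms pulses and 2 mW per tip. Faster trains can leave inhibition that lingers past sampling. This is a starting point for strongly expressing motor cortex, so your insula preparation may need more.
4. Record in two or three awake mice at 5, 10, 20 and 40 Hz, and keep the lowest rate giving nearly complete suppression and prompt recovery. If silencing stays weak, try 5 to 10 ms pulses and up to 5 mW. A 100 to 200 ms ramp reduces rebound but may not fix lingering inhibition.
5. Trigger light just before taste delivery, for example on a preceding dry lick, and cover sampling, typically 1 to 2 seconds. Use a random 25 to 30% of trials.
6. Include intertrial light as a timing control, compare lick rates for motor effects, and confirm placement histologically.

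Shield the ferrules and use a masking light, because mice can see red light. If suppression still lingers too long, try stGtACR2 in excitatory neurons with blue light. Expect a smaller effect than with muscimol, which usually covers more tissue.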